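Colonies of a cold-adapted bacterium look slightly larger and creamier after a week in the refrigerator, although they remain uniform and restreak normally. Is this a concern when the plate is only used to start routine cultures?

No, that's normal, and the plate is fine for starting routine cultures. Cold-adapted bacteria keep growing at 4 °C, so the refrigerator acts as a slow incubator. Colonies get larger and look creamier as they thicken, sometimes with a little extra polysaccharide or pigment. A uniform appearance and a normal restreak are good evidence that the strain is behaving as it should.

Carry on picking a well-isolated colony, ideally from its edge, where the cells are youngest. Older colonies can take a little longer to get going in broth, so when timing matters, grow a starter culture and dilute it into fresh medium at a set optical density.

Keep the plate sealed and upside down, and replace it every two weeks or so, since it will age faster than an E. coli plate would in the cold. Streak the replacement from your −80 °C glycerol stock, because repeated plate-to-plate transfers let variants accumulate. For cold-shock or temperature comparisons, start from a fresh plate grown at your usual temperature, as refrigerated cells are already acclimated.

I'd only discard it early if you see mixed colony types, sectors, mould or dried agar, or if the changed appearance starts persisting after restreaking at the usual temperature.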